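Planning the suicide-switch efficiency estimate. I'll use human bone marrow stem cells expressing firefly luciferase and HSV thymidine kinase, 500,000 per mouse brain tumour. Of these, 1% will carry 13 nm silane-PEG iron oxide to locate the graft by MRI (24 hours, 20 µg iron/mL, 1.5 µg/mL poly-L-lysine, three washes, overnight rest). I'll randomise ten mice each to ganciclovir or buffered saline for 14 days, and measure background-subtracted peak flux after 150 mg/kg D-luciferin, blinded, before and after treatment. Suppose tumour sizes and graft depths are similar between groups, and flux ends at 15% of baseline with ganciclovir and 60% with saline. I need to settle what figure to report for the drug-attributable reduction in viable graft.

My first thought is that the saline grafts lose 40% of their signal without any drug, so I can't credit ganciclovir with the whole 85% fall. I need to compare what remains with what would have remained anyway, provided light tracks viable cells similarly in both groups.

Could the iron oxide upset that? Iron and poly-L-lysine can stress cells, and iron deposits absorb light. But only 1% of the graft is labelled, about 5,000 cells, and the washes and overnight rest leave little free material to reach the others. Even if every labelled cell died or went dark, I'd lose about 1% of the signal in both arms. Any steady absorption would also cancel against each mouse's baseline. That cannot approach a fourfold difference.

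I also wonder whether ganciclovir could alter luciferin delivery or light escape by killing neighbouring tumour cells. To explain the result, each surviving stem cell would have to appear four times dimmer in treated mice. With similar tumour sizes and graft depths, and peak flux allowing for differences in uptake timing, I'd expect only a modest effect.

So I'd report a 75% drug-attributable reduction in viable graft, as estimated by bioluminescence after 14 days, calculated as 1 − (0.15/0.60). I'd give the 15% and 60% alongside it, with a confidence interval derived from each mouse's log ratio of final to baseline flux. The 85% figure includes spontaneous loss, while 45 percentage points is the absolute difference on the baseline scale.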